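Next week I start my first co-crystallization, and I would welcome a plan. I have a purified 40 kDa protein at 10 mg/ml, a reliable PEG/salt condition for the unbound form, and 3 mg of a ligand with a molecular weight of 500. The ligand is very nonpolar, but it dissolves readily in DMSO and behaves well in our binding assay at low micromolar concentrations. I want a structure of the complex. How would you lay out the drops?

Build the tray around two stock solvents. Your drops need nearly millimolar ligand, far above the assay level, and diluted DMSO may let it precipitate so heavily that nothing crystallizes.

Dissolve 1 mg in 200 µl DMSO. Dissolve another milligram in 200 µl of a vehicle containing, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, buffered with 5 mM Tris-HCl pH 8.0. Both stocks are then 10 mM. The Cremophor probably helps by carrying ligand in micelles.

For each, mix 1 µl protein with 1 µl reservoir, add 0.2 µl stock and seal over your usual condition. This gives a nominal eightfold ligand excess. Include drops without protein to expose insoluble ligand, and drops without ligand to expose poor solvent tolerance.

If the DMSO drops precipitate heavily, pursue the Cremophor stock before lowering the dose. Its track record is short, so let your own drops decide. If DMSO gives bound crystals, keep it. Either way, accept the complex only after seeing ligand in an omit map.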